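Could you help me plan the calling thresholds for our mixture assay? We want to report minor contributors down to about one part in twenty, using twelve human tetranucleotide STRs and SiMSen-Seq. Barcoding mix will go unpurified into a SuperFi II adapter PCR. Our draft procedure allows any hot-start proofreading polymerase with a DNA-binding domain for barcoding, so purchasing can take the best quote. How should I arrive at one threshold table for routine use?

Reads one repeat short arise when strands slip during copying, and they land where a minor contributor's allele may sit. Your thresholds depend on that background, which your purchasing rule leaves open. SuperFi II and Phusion Hot Start II both meet the rule, yet in their own buffers, SuperFi II barcoding gives about twice the stutter. UMI consensus lowers both about threefold and leaves the ratio on average.

First, specify one barcoding system. Begin with the complete Phusion Hot Start II protocol, including its buffer, and expect about 1–2% consensus stutter across loci.

Second, run replicate 1 ng samples of known single-source DNA with your adapter mix fixed. At each locus, divide n−1 reads by parent reads before and after consensus. Record the fraction of reads assigned to STRs too, since some products yield almost none.

Third, set each locus's threshold above the spread of its consensus stutter, and test your one-in-twenty target on prepared mixtures.

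Write the enzyme and buffer into the procedure by name, and require those measurements before accepting a substitute or a new lot.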